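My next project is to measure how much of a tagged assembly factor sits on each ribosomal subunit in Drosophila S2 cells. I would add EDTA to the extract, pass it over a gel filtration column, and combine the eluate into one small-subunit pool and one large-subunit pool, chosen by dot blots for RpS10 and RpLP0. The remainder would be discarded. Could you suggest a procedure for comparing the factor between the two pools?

Pooling around ribosomal protein signals is the customary shortcut, but it assumes that those proteins remain on their subunits, and after EDTA they may not. In human HeLa lysate containing CHAPS and heparin, 30 mM EDTA makes RPS10 elute late, with none detectable in the 40S peak. RPLP0 divides between the 60S and material lacking 28S rRNA. If the fly proteins do likewise, your small-subunit pool could miss the subunit altogether. That has not been established for flies, so find out before combining anything.

1. Prepare one extract and reserve some input. Run an untreated portion in magnesium buffer.
2. Dissociate a matched portion. For extract containing 10 mM magnesium chloride, add 30 mM EDTA, and replace the magnesium in the running buffer with 30 mM EDTA as well.
3. Check that the polysome and 80S peaks are lost.
4. Collect the entire elution as separate fractions. The late ones you meant to discard are where released proteins would appear.
5. Take RNA and protein from each. Identify the small subunit by 18S rRNA and the large by 28S rRNA, together with absorbance, separately for both runs. Dissociated subunits elute slightly earlier than native ones, so the untreated run cannot set your boundaries.
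6. Assess RNA integrity, remembering that fly 28S normally separates into two pieces that run near 18S on denaturing gels. Use a sequence-specific assay to tell them apart.
7. Run westerns across the whole elution beside input. Unlike dot blots, these show whether the proteins are full length, which helps distinguish release from degradation.
8. Overlay each marker on its rRNA, and accept it only if they travel together.

Report any late-eluting factor separately. It may have been subunit-bound before treatment, so your pools measure only what remains associated after EDTA.

Set both pool boundaries from the rRNA profiles, and then quantify the factor.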